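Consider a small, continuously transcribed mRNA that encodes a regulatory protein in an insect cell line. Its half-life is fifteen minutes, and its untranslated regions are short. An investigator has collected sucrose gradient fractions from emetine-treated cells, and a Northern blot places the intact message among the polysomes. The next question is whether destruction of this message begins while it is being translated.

Freezing ribosomes alone can miss such decay, because fresh transcripts keep the intact band dominant. First block transcription with actinomycin D (5 µg/mL) for about one half-life, here fifteen minutes. Roughly half the intact message enters decay unreplaced, which raises the proportion of fragments. Then add emetine (100 µg/mL) to the same medium, harvest after ten minutes and fractionate. Shorter polysomal species that retain only the 3′ probe's target indicate decay trailing the ribosomes. The interval has had little testing across transcripts, so check it against a briefer one and against emetine alone.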